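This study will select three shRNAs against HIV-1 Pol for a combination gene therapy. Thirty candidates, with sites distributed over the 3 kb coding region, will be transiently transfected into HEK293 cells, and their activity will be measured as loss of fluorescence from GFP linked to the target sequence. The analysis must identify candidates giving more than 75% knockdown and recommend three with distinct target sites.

Each candidate will be scored against a 425–650 bp fragment containing its own site. A single full-length Pol reporter would need less cloning, but in this cell system most anti-Pol hairpins perform worse on long inserts, by an average of approximately 15 percentage points. Many suitable candidates could fall below the threshold, needlessly narrowing the choice of sites for the combination.

**Reporters.** The targeted regions will be divided into about six fragments, with no site crossing a boundary. Each will be cloned after the GFP stop codon in a separate plasmid. Hairpins will be assigned to reporters before data collection.

**Measurement.** Every well will receive an untargeted red reporter. Each GFP construct will have its own empty-vector and non-targeting controls. Three independent transfections will be read by flow cytometry at 48 hours.

**Calculation.** Within each transfection, the green-to-red ratio for a hairpin will be divided by the empty-vector ratio for the same reporter. Knockdown is one minus this value, expressed as a percentage, and will be reported as a mean with its spread. Any full-length readings will be kept out of these means, because they remain depressed after normalisation.

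**Shortlisting.** Candidates will qualify with mean knockdown above 75% and a red signal close to the control's. Some are expected to fail even on short fragments. Whether fragments order hairpins more accurately than a long reporter remains an open question, so small differences among qualifiers will not determine the selection.

**Confirmation.** Shortlisted hairpins will be tested against the native transcript. Fragment scores generally track suppression in that setting, but some hairpins depart from the pattern, and the native result will take precedence.

**Selection.** The three qualifiers with non-overlapping sites that best suppress the native transcript will go forward into the combination vector.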